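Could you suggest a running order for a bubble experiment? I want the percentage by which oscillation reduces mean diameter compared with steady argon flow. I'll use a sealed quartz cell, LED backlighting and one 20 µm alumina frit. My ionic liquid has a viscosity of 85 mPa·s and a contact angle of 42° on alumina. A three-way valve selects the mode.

Your reference and your test share a frit, so ask whether turning the valve back really undoes the test. Any change that outlasts its cause pulls later reference readings toward the treated ones.

In your sort of liquid, oscillation leaves such a change, probably by driving liquid back into the pores. Alternating would lower your reference diameter and make your percentage too small.

Expect steady bubbles to be 25–45% smaller after oscillation, for thirty minutes or possibly until you dry the frit. So start clean and dry, and keep the cell valved off during tuning. Let steady bubbling stabilize and make every baseline recording, spanning as long as your oscillatory block will, to gauge drift. Only then oscillate, match the mean outlet flow, and record once size settles. Before repeating, drain, clean and dry the cell and frit, and confirm that the first baseline returns.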